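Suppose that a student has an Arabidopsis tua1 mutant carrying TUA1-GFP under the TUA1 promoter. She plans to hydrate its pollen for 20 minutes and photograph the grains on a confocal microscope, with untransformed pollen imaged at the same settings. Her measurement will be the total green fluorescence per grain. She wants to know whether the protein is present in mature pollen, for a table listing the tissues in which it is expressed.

**1. When does tagged tubulin cause trouble in pollen?**

It causes trouble when the task is to see microtubules. In Arabidopsis grains in vitro, even native-promoter fusions in their own mutants give mainly dim or unstructured fluorescence, and LAT52-driven EB1 fusions also leave the filaments unlabelled. That task calls for LAT52::mCherry-MBD, made from MAP4's microtubule-binding domain. Because outcomes vary among laboratories, she would then confirm that oryzalin removes the filaments in her own pollen.

**2. Does that difficulty affect her measurement?**

No. She is summing fluorescence over each grain to learn whether the protein is there. Diffuse TUA1-GFP counts towards that total, whatever keeps it from appearing as filaments. An MBD reporter driven by LAT52 would tell her nothing about TUA1 expression.

**3. How should she proceed?**

She should outline each grain, subtract the background and compare the totals with those of untransformed grains, which account for autofluorescence. Signal clearly above that control shows that the fusion is present. She should use her TUA1-GFP line as planned.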